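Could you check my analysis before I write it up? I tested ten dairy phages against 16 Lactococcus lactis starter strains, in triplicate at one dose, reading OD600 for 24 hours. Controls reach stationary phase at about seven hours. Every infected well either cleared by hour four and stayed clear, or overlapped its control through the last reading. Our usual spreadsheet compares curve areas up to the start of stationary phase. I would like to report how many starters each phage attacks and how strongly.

Your spreadsheet is suitable for these data. Ending at stationary phase understates host range when a phage lyses cultures only after the control has levelled off, and that calls for integrating over the whole day. You watched the whole day, and all the lysis was over three hours before the plateau. Your negative wells never declined, so a longer integration has no further hits to find.

Go ahead in the usual way.

1. Locate the onset of stationary phase in each strain's control.
2. Subtract the medium blank and integrate the infected and control curves from infection to that time.
3. Calculate local virulence as 1 − (infected area/control area), and give the mean and spread of the triplicates.
4. Count the starters whose reduction clearly exceeds the variation among controls, and use the scores to compare strength.
5. Plate phage dilutions to confirm the hits. Include any starter you intend to call resistant, since liquid assays can miss some infections.

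State the dose and integration limits in your report, and mention that no later lysis appeared within 24 hours.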